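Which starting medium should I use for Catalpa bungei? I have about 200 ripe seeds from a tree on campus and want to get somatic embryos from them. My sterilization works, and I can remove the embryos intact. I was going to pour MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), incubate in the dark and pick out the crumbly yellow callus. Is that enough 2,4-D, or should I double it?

Best answer: Leave it out. With so little cytokinin, either dose tends to give these mature embryos only brown callus that dies on subculture. Use MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid in darkness, and expect green callus on roughly half. Keep the green, compact pieces. Subculture them on DKW medium in the light, then return those turning yellow-green to MS salts, keeping cytokinin dominant throughout. Embryogenic tissue appears only after that return. Evidence across genotypes is thin, so follow a small batch through to embryos first.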